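As the nuclear envelope dissolves in an early nematode embryo, fluorescent dextran brightens around the spindle. The reason is unknown, but a protein measured against this supposedly passive tracer can seem unenriched even when it accumulates. Any reference that generates the signal under study can obscure a real effect.

Worked case.

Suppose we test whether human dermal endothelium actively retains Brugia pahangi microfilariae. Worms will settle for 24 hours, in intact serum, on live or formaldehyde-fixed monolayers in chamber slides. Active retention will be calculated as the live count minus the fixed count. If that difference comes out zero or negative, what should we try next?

The subtraction assumes that a prepared reference adds nothing, and removes too much if it does. Like dextran, fixed cells might supply their own signal, erasing evidence of active retention. With B. malayi on umbilical vein cells, fixation can elevate attachment tenfold or more, possibly by uncovering binding sites, while azide-treated cells bind at about live levels. Laboratories do not all agree, and this pairing requires its own check.

Treat fixation as a surface modification, and repeat with live, fixed and azide-treated chambers. Titrate azide to inactivate cells without detaching them, expose for two hours at 37°C, and wash five times in warm PBS. Confirm normal worm motility, and verify inactivity after washing and at 24 hours. Then judge the need for metabolism from the azide-to-live ratio alone.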